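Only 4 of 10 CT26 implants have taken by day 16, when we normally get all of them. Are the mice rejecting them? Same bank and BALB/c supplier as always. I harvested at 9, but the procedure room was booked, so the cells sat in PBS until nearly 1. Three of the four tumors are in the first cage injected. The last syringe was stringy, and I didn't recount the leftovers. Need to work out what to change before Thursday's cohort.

Rejection is unlikely. The cells probably died during nearly four hours in PBS. Stringiness suggests DNA from lysed cells, and the takes clustering in the first cage fits a falling live dose, perhaps worsened by settling and clumping.

For Thursday:

- Confirm the room and have the mice shaved before harvesting. Aim to finish injecting within 30 to 60 minutes.
- Harvest at 70 to 80% confluence, wash, pass through a 40 or 70 µm strainer, and require over 90% viability. Keep your usual dose.
- Hold the cells on ice, mix gently before each draw, and load only one cage's worth at a time.
- If delayed, leave the cells in the flask. If they're already harvested, keep them in cold complete medium, then wash into PBS and recount just before use. Discard anything stringy.
- Count the leftovers and their viability after the last mouse.

To check beforehand, hold spare cells in PBS as you did that day and count live cells at zero, one and four hours. Keep palpating the six negative mice for another week or two, as low doses can appear late, but don't reuse them as naive animals.

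If promptly injected, viable cells also fail, or nodules form and then shrink, thaw a fresh vial and test for mycoplasma.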